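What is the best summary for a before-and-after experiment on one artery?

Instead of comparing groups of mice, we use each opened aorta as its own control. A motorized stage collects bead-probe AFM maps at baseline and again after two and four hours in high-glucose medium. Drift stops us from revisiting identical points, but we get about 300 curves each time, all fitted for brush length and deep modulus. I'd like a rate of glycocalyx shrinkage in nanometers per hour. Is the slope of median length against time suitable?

That slope can be steep even if the remaining coat never shrinks. Your maps sample a mosaic of covered and bare endothelium. Where there is no brush, the fit tends to turn the cell's own stiffening into a small length and a large modulus. As bare points accumulate, the median slides toward that meaningless length, and pairing cannot cancel it.

Label the points first. Run a two-component Gaussian mixture on the logarithms of length and deep modulus, restarting many times and retaining the best solution. Don't exclude curves for lacking a modulus plateau, since they may be the bare ones. Call a point covered if it most probably belongs to the longer, softer component.

Then draw two time courses per aorta: the fraction covered, and the geometric mean length among covered points. Only the second can give you nanometers per hour, and the first may fall sooner.

There is little validation for time courses, so inspect each time point for two distinct clouds, and distrust labels that map as random speckle.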